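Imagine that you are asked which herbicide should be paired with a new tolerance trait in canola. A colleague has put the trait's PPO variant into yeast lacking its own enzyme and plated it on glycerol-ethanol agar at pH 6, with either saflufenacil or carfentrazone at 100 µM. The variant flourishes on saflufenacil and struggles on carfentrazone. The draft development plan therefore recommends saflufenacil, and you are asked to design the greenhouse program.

Before booking greenhouse space, ask whether wild type also flourishes on that saflufenacil plate. It may well do so.

Saflufenacil is a weak acid, and its uptake probably follows the uncharged fraction, 1/(1 + 10^(pH − pKa)). With a pKa of 4.4, that is about 96% at pH 3 but just 2.5% at pH 6. Could we simply acidify everything? No, because carfentrazone becomes weaker at pH 3, which this equation does not explain.

Each herbicide therefore needs its own pH, and often a dose hundreds of times its enzyme IC50. Begin near 500 µM at pH 3 for saflufenacil and 100 µM at pH 6 for carfentrazone. These values are provisional, so run wild type through twofold dilutions at both pH values. Where it nearly stops growing, retest the variant against controls matched for pH and solvent. If it never stops, as can happen with fomesafen, change assays.

You will then know which tolerance deserves testing in canola. Even good plates cannot rank herbicide potency or predict field performance.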